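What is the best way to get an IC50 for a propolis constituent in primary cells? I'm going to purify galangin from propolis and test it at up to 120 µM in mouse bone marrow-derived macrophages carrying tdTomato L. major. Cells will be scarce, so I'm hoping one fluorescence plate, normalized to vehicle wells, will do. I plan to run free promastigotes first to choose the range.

A well's red signal can include background from the treatment as well as light from parasites. In RAW 264.7 cells with L. amazonensis, galangin adds such background from roughly 30 µM and wipes out the dose response. It still gives a fluorescence IC50 on promastigotes, so your pilot won't validate the macrophage plate.

Spend your cells on chamber slides. Treat infected cultures for 48 hours, keep untreated infected controls, and count amastigotes in 200–500 macrophages each after Diff-Quik staining. Calculate an index of percent infected × amastigotes per infected macrophage, then fit 100 × (1 − treated/control) against dose by nonlinear regression. Reserve cells for a matching toxicity test, because galangin injures macrophages near its IC50.

Whether primary cells with L. major show the same background is unknown. To find out, process uninfected cells with galangin or vehicle exactly like infected wells, and reject doses adding appreciable signal relative to the parasites. Don't bank on rinsing or subtracting blanks, which seem ineffective on slim evidence. If you can afford only one potency assay, choose the slides.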